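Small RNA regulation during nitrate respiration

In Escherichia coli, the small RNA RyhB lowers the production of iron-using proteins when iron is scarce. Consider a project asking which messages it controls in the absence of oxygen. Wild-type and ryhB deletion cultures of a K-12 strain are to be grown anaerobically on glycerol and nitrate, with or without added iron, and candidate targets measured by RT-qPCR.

The comparison is informative only if the treatment induces RyhB in the wild type, and neither poor growth nor low cellular iron establishes that. In at least one strain of Pseudomonas aeruginosa, withholding the iron supplement during anaerobic growth on nitrate nearly arrests the culture yet scarcely induces PrrF, the functional counterpart of RyhB. Adding the Fe(II)-binding protein calprotectin to replete medium induces PrrF strongly and costs less growth. Reports from different laboratories are mixed, and E. coli needs its own test.

Split one wild-type preculture into triplicate anaerobic cultures that are replete, iron-omitted, or replete with 10 µM human calprotectin heterodimer. Include 1 mM calcium throughout, and use stoppered, acid-washed glass purged for 2 h with 5% CO2 in N2. Measure RyhB, taking 8 h at 37°C as a starting point. Because calprotectin also captures other metals, confirm that its effect reverses with a usable iron source. Heme serves in P. aeruginosa, but K-12 lacks an outer-membrane heme receptor.

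Retain omission if it raises RyhB strongly, since it is cheaper and more specific. If only calprotectin succeeds, run the mutant comparison with calprotectin.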